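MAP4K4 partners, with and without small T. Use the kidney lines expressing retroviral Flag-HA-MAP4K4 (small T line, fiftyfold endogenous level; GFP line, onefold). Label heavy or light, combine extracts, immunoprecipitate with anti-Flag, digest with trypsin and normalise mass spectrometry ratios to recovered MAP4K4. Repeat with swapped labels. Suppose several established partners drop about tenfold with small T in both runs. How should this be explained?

The reported quantity is partner recovered per unit of MAP4K4, so each step matters for what it does to either term. The Flag-HA tag could alter binding, but it is identical in both lines and established partners are recovered, making it a poor explanation for a tenfold difference. The isotopes and trypsin treat both samples essentially alike, and the swap excludes a labelling artefact.

The retroviral vector does more than deliver the tag, because it supplies fifty times as much bait in the small T line. Endogenous partners do not rise to match, so much of that bait will probably be unoccupied. Anti-Flag beads capture free and complexed bait alike, and normalisation counts both. If the same amount of a partner were recovered from each line, it would appear to drop fiftyfold. Even fivefold more recovered partner would appear as a tenfold drop. The imbalance is therefore ample to produce the whole result, and it persists when labels are swapped.

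Combining extracts before capture adds a second problem. During incubation in lysis buffer, loosely bound partners can exchange between heavy and light bait. Their raw ratios drift towards one, as do those of proteins sticking to the beads, and dividing by the bait ratio again turns these into apparent losses. Stable complexes escape exchange but remain subject to the bait excess.

The likeliest explanation is that excess MAP4K4 has outstripped its partners, and the result cannot be credited to small T displacing them. Raw ratios should be inspected, with roughly fifty for bait and five for partners expected, but no rescaling will isolate a small T effect. The experiment should be repeated by introducing small T or GFP into one parental line with near-endogenous bait, confirming equal expression, and combining samples after separate immunoprecipitations. Precipitating endogenous MAP4K4 would provide confirmation.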